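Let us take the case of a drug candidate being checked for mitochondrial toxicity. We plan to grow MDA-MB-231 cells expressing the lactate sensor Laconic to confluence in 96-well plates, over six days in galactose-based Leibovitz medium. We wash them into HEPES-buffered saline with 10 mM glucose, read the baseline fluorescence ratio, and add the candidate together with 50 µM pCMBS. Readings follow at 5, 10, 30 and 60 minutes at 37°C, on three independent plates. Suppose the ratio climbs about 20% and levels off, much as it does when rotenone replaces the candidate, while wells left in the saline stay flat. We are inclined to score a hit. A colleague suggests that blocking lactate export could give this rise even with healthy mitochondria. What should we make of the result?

We start from what sets cytosolic lactate, which is the balance between its production and its removal. pCMBS inhibits the monocarboxylate transporters that carry lactate out, so any continuing production will raise its concentration. For our colleague to be right, the cells need only make lactate at a fair rate while their mitochondria are healthy.

These cells do. MDA-MB-231 is a strongly glycolytic line, and six days in galactose does not remove its ability to use the 10 mM glucose we have just supplied. With export blocked, we expect lactate to build up within minutes. The flat saline wells cannot argue against this, because their exit route is still open.

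Nor does the match with rotenone help, since those wells also received pCMBS. Both traces could level off at 20% because the sensor is nearing saturation, or because accumulated lactate and acid slow glycolysis. A harmless compound could give the same curve.

We therefore need wells with pCMBS plus vehicle on the same plates, read frequently over the first few minutes, to see whether the candidate makes lactate rise faster than export blockade alone. Rotenone must separate clearly from that control for the comparison to be useful. If it does not, we should omit pCMBS or measure oxygen consumption.

We cannot score a hit. pCMBS alone could account for the whole rise, and the candidate's effect on mitochondria remains unknown.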